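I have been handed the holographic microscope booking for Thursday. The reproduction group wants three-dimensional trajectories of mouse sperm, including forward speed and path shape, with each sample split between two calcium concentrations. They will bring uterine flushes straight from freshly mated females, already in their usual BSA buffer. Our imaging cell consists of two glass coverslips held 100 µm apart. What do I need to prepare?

The windows need attention first. These sperm are ejaculated, so most could stick by their heads, BSA notwithstanding. Holography would faithfully reconstruct tethered wiggling, and keeping only the cells in midwater might select an unusual few.

I'll dry 0.5–1% agarose onto both inner faces and rehydrate it at 37°C. That film is unproven here, so I'll request an extra fresh flush to run in coated and bare cells. Epididymal sperm would pass either way. Once attachment is around 10% or lower with vigorous tails, I can reconstruct free paths, logging attachment at both calcium levels.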